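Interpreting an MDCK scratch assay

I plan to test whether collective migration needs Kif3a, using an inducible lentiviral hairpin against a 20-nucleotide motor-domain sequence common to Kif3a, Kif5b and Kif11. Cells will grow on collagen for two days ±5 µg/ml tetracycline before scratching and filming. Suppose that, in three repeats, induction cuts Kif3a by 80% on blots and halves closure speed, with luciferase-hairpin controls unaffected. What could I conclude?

A hairpin silences transcripts according to their sequence, so the first question is what else this one can bind. With most hairpins, that is a worry about chance partial matches, which may have little effect. Here the same 20 nucleotides occur in Kif5b and Kif11, making both full targets. If Kif3a falls by 80%, you should expect substantial loss of the other two as well, although the amounts may differ.

Either loss could plausibly slow closure. Kif5b is the ubiquitous kinesin-1 heavy chain, which carries vesicles and organelles along microtubules and supports cell polarity and migration. Kif11, or Eg5, separates the spindle poles, and cells lacking it arrest in mitosis and often die. Two days of induction could therefore leave a sparser, less healthy sheet with fewer cells able to advance. Both effects push in the same direction as the one you hope to attribute to Kif3a, and together they could account for a halving of speed.

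Your controls cannot separate these explanations. The luciferase hairpin shows that tetracycline and hairpin expression alone do not slow the cells, but it leaves all three kinesins intact. The blot confirms that Kif3a fell without showing that its loss caused the slowing, and three repeats would reproduce the same confounding each time.

To test Kif3a, use two independent hairpins against sequences unique to it, for example in the tail-coding region or 3′ UTR. Confirm that Kif5b and Kif11 levels are unchanged, and check that hairpin-resistant Kif3a restores closure.

From the experiment as planned, you could conclude only that inducing a hairpin directed at three kinesins lowers Kif3a and slows wound closure. You could not conclude that collective migration needs Kif3a, so redesign the hairpin before starting.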